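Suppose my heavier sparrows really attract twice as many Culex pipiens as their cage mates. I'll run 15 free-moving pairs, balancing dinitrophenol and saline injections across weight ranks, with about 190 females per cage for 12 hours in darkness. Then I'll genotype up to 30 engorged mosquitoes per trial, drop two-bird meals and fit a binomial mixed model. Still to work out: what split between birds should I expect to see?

Let's write each bird's meals as approaches multiplied by the chance that an approach ends in feeding. Twice the attraction gives two thirds of the meals, provided feeding success cancels between cage mates.

Would it cancel? Our birds can move and defend themselves, and the one drawing more mosquitoes may fidget more. If feeding success on the heavier bird is 20% lower, we get 1.6 to 1, or 62%. To erase the difference, success would have to be halved consistently across pairs. With two birds of one species roosting in the same dark cage, and all night for mosquitoes to retry, that seems unlikely. Individual temperament should mostly add scatter, and we have balanced dinitrophenol across weight ranks.

Next we ask whether the meals we keep differ from those we drop. Two-bird meals are interrupted feeds, so they aren't a random subset, but each contains one bite from each bird. Suppose 10 of 100 mosquitoes fed on both. We then have 110 bites, split about 73 to 37, and dropping the mixed meals leaves 63 to 27, or 70%. That small shift doesn't change our reading.

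So we should expect roughly two to one, or about 20 versus 10 in 30 single-bird meals, with a model intercept near 0.69 on the logit scale. Sampling alone will give anything from about 15 to 25 meals on the heavier bird, and differences between pairs will widen that. We should report it as feeding share, since that is what the genotypes measure.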